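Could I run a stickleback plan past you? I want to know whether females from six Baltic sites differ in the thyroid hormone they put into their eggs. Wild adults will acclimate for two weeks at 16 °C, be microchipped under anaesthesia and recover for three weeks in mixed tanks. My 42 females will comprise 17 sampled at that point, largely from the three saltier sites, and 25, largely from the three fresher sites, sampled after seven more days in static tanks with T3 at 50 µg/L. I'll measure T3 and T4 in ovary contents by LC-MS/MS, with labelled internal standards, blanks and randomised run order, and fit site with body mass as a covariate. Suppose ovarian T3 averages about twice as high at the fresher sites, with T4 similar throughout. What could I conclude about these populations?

At first sight, this says that females from fresher sites put more T3 into their eggs, and the shared acclimation and careful assay would make that tempting to believe.

But the fresher-site fish are mostly the ones sampled a week later. Would a week matter? After five weeks in common conditions, I wouldn't expect much from the time alone. That week is spent in T3 at 50 µg/L, though, which is a hormone treatment. It amounts to 50 ng per millilitre of water, against tissue levels that are typically of the order of a few nanograms per gram. Fish take up waterborne T3, and circulating hormone passes into developing oocytes, so seven days could easily double ovarian T3. Similar T4 doesn't reassure me, because fish don't convert T3 back into T4. Raised T3 alone is just what uptake could produce.

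Can the analysis rescue it? Internal standards and randomised runs will measure the absorbed hormone faithfully, and body mass won't correct for it. You could add exposure to the model, but separating it from site would rest on the few fish that break the pattern. The 17 untreated females offer a valid comparison, but include very few from the fresher sites.

So you couldn't conclude that the populations differ, since the T3 bath could explain the whole result. Sample all six sites before exposure, or randomise females within each site to T3 and vehicle tanks and sample them together.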